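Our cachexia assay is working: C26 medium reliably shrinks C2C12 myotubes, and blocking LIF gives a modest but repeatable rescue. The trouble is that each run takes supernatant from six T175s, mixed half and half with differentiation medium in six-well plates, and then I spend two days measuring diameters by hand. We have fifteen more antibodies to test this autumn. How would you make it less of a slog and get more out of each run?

I'd move to 48-well plates, bank one pool of conditioned medium and automate the measurements. At 250 µl per well, you need about an eighth of the medium. A 96-well format saves more, but is best with an automated imager.

1. Harvest enough C26 medium for the whole screen plus repeats, then clarify, pool and freeze single-use aliquots at −80°C.
2. Differentiate on gelatin, change medium gently and fill the outer wells with PBS. Keep your current timing, and confirm that thawed medium still gives atrophy and LIF rescue.
3. In that pilot, try 50%, 25%, 10% and 5% C26 medium with and without anti-LIF, keeping serum constant. If half and half saturates the response, diluting saves medium and may reveal larger rescues. Screen just below the atrophy plateau, or stay at 50% if any dilution weakens atrophy.
4. Fix and stain for myosin heavy chain with MF20, plus DAPI. Take four to six fields at preset positions per well.
5. Measure width with a Fiji or CellProfiler pipeline, for example myotube area divided by skeleton length. Check it against blinded manual measurements from the pilot, then lock the settings.
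6. Test about four antibodies per plate in triplicate, with untreated, C26 alone, isotype and anti-LIF controls. Around 10 µg/ml is a reasonable start unless potency data suggest otherwise. Repeat across three differentiations, averaging by well and reporting percentage rescue and the dilution used.

To learn more per run, add a companion plate combining each antibody with anti-LIF, since LIF could mask a second factor. Save dose responses and confirmation with an independent medium batch for the hits.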